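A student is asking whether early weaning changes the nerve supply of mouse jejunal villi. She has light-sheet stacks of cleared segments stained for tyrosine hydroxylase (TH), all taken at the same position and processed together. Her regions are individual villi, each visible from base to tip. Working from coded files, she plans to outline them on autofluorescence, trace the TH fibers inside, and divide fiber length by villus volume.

Her regions lie wholly within the mucosa.

**1. When can a simple outline mislead in cleared gut?**
It can mislead when the measurement includes the outer wall. Muscle and myenteric plexus may have peeled away unnoticed, and bright incoming bundles may remain, so a 3D surface inspection and trimming come first.

**2. Could either problem affect her regions?**
No. Villi contain neither the myenteric plexus nor the bundles arriving from the mesentery.

**3. How should she proceed?**
She should outline, trace and divide as planned, then compare groups using one average per mouse.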